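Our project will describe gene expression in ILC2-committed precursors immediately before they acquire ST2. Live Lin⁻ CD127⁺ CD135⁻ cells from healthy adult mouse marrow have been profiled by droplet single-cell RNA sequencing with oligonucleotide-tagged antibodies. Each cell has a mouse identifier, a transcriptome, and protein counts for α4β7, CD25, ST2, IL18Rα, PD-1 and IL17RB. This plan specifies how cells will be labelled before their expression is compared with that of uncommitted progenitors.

Cells will be eligible regardless of their α4β7 counts. The protein wanes as IL17RB rises, so the customary restriction to α4β7⁺ progenitors would remove most late precursors in software just as it does on a sorter. Nor will low IL18Rα be treated as a sign of commitment, since its loss follows ST2 expression.

After removing doublets and damaged cells, we will correct antibody counts for background and retain ST2⁻ IL18Rα⁺ cells. Within this set, PD-1⁻ IL17RB⁺ cells will be labelled late precursors, double-positive cells early precursors, and PD-1⁺ IL17RB⁻ cells uncommitted progenitors. ILC2s will anchor the positive ranges for ST2 and IL17RB, and uncommitted progenitors those for PD-1 and IL18Rα. Neither CD25 nor Gata3 will determine labels. Transcript counts will be summed by mouse and stage for a paired comparison.

Because support for this ordering is limited, we will verify that α4β7 is high in uncommitted cells and low in late precursors, and report how many targets an α4β7 filter would have excluded. The labels describe phenotypes and will not be presented as proof of individual cell fate.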